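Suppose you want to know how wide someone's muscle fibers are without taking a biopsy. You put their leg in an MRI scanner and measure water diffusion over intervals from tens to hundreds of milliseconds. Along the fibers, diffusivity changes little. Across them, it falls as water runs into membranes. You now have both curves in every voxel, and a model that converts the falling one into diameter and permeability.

The model needs a free diffusivity, D0. Borrow the axial value and you'll probably overshoot, making fibers look thinner and leakier. So first fit the radial curve, averaged over a large region, with everything free. Find your cohort's ratio of D0 to long-time axial diffusivity, provisionally about 0.9, and scale each person's axial value by it. Then fit voxels, keeping the membrane time scale near the regional estimates. Remember that even random parameters give lifelike answers. Compare diameters, because permeability now mostly reflects the D0 and bounds you chose.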